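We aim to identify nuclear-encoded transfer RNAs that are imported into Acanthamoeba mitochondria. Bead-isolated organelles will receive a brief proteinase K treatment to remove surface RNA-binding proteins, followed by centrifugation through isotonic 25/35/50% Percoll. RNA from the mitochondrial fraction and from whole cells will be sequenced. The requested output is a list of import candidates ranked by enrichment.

No libraries will be made until the mitochondrial fraction has been located. The customary 25%/35% boundary applies to untreated organelles, whereas protease-treated ones are expected at 35%/50%. Digestion is thought to free them from low-density membranes that hold them up. Sequencing the customary fraction could thus make RNA associated with other organelles look imported.

For every batch, an aliquot without enzyme will be centrifuged in a matching tube. About 2 mL will be taken through the wall at each boundary and kept separately. We will measure mitochondrial ribosomal RNA, a matrix protein, and endoplasmic reticulum and cytosolic markers in all four fractions. This check is required because the shift has not been established across strains and its mechanism is inferred.

The treated fraction with strong mitochondrial signals and little contamination will go forward, provided that an intermembrane-space protein remains protected. Deeper banding alone will not count as evidence of rupture. Candidates will then be ranked by normalized abundance in that verified fraction divided by normalized abundance in whole cells.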